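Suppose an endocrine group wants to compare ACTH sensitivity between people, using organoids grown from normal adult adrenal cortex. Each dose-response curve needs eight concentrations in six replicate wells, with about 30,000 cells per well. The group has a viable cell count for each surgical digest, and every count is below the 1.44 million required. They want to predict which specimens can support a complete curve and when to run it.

Start with how the final count arises. If N cells are seeded and each round has an expansion factor E, defined as cells recovered divided by cells seeded, three rounds yield N × E1 × E2 × E3.

Each E reflects both growth and recovery. Adult adrenocortical cells have limited proliferative capacity and make organoids by coming together. A Matrigel dome probably impedes those encounters. Embedded cells tend to grow adherently and most are lost at passaging, which shrinks every subsequent harvest. It follows that the cells should float freely over a surface they cannot grip.

To provide that surface, expose 24-well plates to 1.6% Pluronic F-127 in PBS for two hours at room temperature and wash twice in PBS. Release cells from minced tissue with 1,000 U/mL collagenase I (30 minutes, 37°C), quench in 10% serum and use a 70 µm strainer. Seed around 30,000 per well, free of matrix.

Initial growth requires WNT3A (200 ng/mL) and EGF (50 ng/mL), while structural integrity depends on FGF2, FGF7 and FGF10 (50, 25 and 100 ng/mL). Supply these in advanced DMEM/F-12 with 500 ng/mL R-spondin1, B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Discarded aggregates lower E, so retain them when changing medium every three days. They should form within seven days, and spreading cells point to poor coating.

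Because E falls markedly after passage three, the product should stop there. A specimen therefore suffices when N ≥ 1,440,000 / (E1 × E2 × E3). Evidence is too thin to supply universal factors, so measure them for each donor, adjusting split ratios, timing and the forecast as you go. A predicted deficit calls for more starting wells or a smaller design.

Finally, the count is useful only if the cells are the right kind. Most should carry lipid droplets, NR5A1 and CYP11B1, few SULT2A1 and hardly any CHGA, and ACTH should stimulate cortisol release. The resulting curves will describe fasciculata-like cells without the gland's normal zonation.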